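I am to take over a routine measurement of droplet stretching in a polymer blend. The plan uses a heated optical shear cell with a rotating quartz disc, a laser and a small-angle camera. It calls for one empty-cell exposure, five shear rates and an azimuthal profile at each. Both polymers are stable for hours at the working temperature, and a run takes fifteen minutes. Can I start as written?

My first thought is thermal degradation, but the run is far too short for that. I am less comfortable that the part driving the flow is also a window. If a window scatters unevenly and travels through the beam, the background becomes a function of position, and no single exposure describes it.

I will be reading streaks perpendicular to flow as stretched droplets. Any similar streak from the disc would make me overstate the stretching, or report threads where there are none. Glass rheometer fixtures can produce such streaks while empty, even between crossed polarizers, and they come and go with rotation. For this quartz cell that is only a suspicion, but it is cheap to check.

I'll image the empty cell at several disc angles around a full turn, matching the run's beam position, exposure and gain. If streaks show up, I'll clean the optics and repeat the circuit. Survivors get masked, with sector widths taken from the blanks and held constant for all five rates. Only then will I calculate the profiles, counting masked pixels as missing and never as zero.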